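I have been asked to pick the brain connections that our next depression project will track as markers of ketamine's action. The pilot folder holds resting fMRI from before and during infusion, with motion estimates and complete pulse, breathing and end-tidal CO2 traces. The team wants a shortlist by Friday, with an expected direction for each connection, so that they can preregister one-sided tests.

My instinct is to regress out motion and physiology, then rank the changes. But I could preregister the wrong sign. Ketamine can show mostly increases after physiological or tissue regression and mostly decreases after independent component analysis (ICA) denoising. Even complete traces miss spatially structured artefacts that mimic coupling.

So I need spatial ICA per run, with noise labels checked in both states. I'll remove the noise time courses, physiological terms and 24 motion terms together, since ICA misses global noise, high-passing data and regressors at 0.01 Hz. Then I'll run physiology-only, tissue-only and ICA-only versions, all retaining motion.

Could extra regressors alone flip the sign? I'll phase-randomise the ICA and physiological regressors until each has |r| < 0.1 with its original, and add them to the tissue model. Reproducing the ICA result would suggest nonspecific signal loss.

For each version, I'll test atanh(r_drug) − atanh(r_baseline) with false discovery rate correction. Connections that agree make the shortlist. Elsewhere I'll favour ICA but flag the disagreement, because it can remove neural signal and I have no ground truth.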